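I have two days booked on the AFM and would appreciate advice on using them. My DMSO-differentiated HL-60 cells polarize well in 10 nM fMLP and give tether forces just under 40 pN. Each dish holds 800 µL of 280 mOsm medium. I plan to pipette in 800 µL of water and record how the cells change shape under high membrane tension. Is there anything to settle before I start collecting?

Spend the first day finding a dose that actually raises tension. Your addition gives 140 mOsm, where these cells can compensate and stay polarized with no detectable force change. That observation has modest support, and not every lab agrees, so include it in your test.

Give separate dishes 0.8, 1.6 or 2.4 mL of water containing 10 nM fMLP, reaching 140, about 93 and 70 mOsm. Look first for loss of leading edges. At 70 mOsm, expect polarity to collapse and force to climb by roughly half.

Then measure individual cells before dilution and again five minutes later. Press a concanavalin A-coated cantilever onto the cell at 100 pN for 5–10 seconds, withdraw 10 µm, and wait for the breakage step. Keep only single steps occurring within 15 seconds.

On the second day, collect data at the gentlest dose that reliably increased those paired forces. Since heavy dilution disturbs more than tension, later confirm the shape changes with 40% radial stretch against cells plated on pre-stretched substrate.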